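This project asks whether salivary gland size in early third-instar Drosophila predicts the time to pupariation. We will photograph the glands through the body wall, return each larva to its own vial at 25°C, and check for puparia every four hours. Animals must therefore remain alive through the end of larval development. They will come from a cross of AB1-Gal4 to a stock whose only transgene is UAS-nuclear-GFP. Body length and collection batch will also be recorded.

We will use AB1-Gal4 as planned. This driver becomes a problem when paired with a killing gene such as hid, because the larvae die, probably from expression in vital tissues. Ablation therefore calls for GawB-derived hsp70-Gal4 without heat shock. Our cross expresses only a harmless reporter, so any activity elsewhere will simply label additional cells. We will identify the glands by shape and position, outline them, and regress time to pupariation on gland area, adjusting for body length and batch. We will report the slope with its confidence interval.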